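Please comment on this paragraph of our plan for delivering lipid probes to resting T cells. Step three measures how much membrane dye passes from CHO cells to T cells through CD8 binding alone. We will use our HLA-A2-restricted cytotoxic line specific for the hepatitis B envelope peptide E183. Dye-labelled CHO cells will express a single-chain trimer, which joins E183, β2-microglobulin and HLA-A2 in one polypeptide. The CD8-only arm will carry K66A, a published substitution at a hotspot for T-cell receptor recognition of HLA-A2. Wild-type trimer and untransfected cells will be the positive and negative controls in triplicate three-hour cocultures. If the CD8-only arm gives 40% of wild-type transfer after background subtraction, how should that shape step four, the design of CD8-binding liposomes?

Taken at face value, 40% would suggest that CD8 binding alone supports substantial transfer and is a promising basis for liposomes. That reading requires the K66A arm to retain CD8 binding while eliminating recognition by this particular T-cell line.

Free dye and nonspecific contact are unlikely explanations, since subtracting the untransfected control largely removes them. Lower surface expression of the mutant could alter the percentage, but would tend to reduce transfer and would not explain its presence. Loss of CD8 binding is also unlikely, because known HLA structure places residue 66 on the α1 helix beside the peptide, whereas CD8 binds mainly to α3.

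Residual recognition is harder to dismiss. A hotspot matters to many receptors, but each receptor makes its own contacts, and nothing stated shows that this E183 line depends on K66. The mutant still presents the cognate peptide, tethered and probably abundant. Cytotoxic cells respond to very little antigen, and CD8 strengthens weak receptor interactions, so even greatly reduced affinity could drive considerable membrane capture over three hours. If the line contains several clones, a subset indifferent to K66A could also produce 40%. Neither planned control distinguishes these cases from transfer through CD8 alone.

The distinction decides step four. Membrane capture by T cells is generally driven by receptor signalling, and almost none of the intended resting cells will recognise E183. Liposomes designed around this number could therefore lack the very interaction that produced it. Residual recognition is unproven, but seems the likelier explanation for so large a signal.

The 40% should not yet shape the liposome design. Step three should include an HLA-A2 trimer carrying an irrelevant peptide, at matched surface expression, as the actual CD8-only arm. Any transfer above background should then be tested with a CD8-blocking antibody. Step four can build on transfer that survives the peptide swap and disappears with blockade. If the swap reduces transfer to background, this experiment gives no support for CD8-only delivery.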